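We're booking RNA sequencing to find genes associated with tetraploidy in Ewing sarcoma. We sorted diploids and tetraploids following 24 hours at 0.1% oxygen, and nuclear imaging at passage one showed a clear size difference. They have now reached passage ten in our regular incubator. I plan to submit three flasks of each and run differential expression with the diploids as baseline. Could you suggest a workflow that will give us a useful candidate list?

Recheck both cultures before extracting RNA. Diploids sorted after severe hypoxia can come to resemble tetraploids in nuclear size within roughly six to ten passages. Any expression changes the two now share would vanish from your list.

1. Establish a never-hypoxic baseline. Run independent sorts of diploids and tetraploids from exposed and unexposed cultures, with a cell cycle reporter and purity checks to limit tetraploid carryover.
2. Measure nuclei in all four fractions and the parental line initially, every few passages, and at harvest. Score them as log2(area / median of passage-matched unexposed diploids), verifying that this reference stays unchanged.
3. Confirm harvest ploidy by DNA cytometry. Support for delayed conversion is narrow, and similar nuclear sizes need not mean similar chromosomes or expression.
4. For an exposed diploid versus tetraploid contrast, harvest all groups early, while the diploids are verifiably diploid.
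5. For passage ten, compare each fraction with passage-ten unexposed diploids, treating independent sorts as replicates. The unexposed tetraploids will help you separate genes associated with ploidy from those associated with past hypoxia.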